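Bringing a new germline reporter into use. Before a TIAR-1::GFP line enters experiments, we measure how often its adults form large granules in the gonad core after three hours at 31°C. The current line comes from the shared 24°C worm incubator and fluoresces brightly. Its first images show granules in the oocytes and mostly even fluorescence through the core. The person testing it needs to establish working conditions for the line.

Most people would lengthen the heat shock first. Change the growth conditions instead.

1. Raise a fresh, fed cohort at 20°C from hatching, because development at 24°C almost eliminates large core granules. Brief cooling may not restore them.
2. Use a knock-in or CGH-1 staining if fluorescence silences, so the worms can stay cool.
3. Repeat the same heat shock and inspect cores immediately, expecting most to respond. Oocytes and hsp-16.2 reporters respond after either upbringing, so they cannot validate the assay.
4. Include warm-grown siblings once, since the evidence is limited.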